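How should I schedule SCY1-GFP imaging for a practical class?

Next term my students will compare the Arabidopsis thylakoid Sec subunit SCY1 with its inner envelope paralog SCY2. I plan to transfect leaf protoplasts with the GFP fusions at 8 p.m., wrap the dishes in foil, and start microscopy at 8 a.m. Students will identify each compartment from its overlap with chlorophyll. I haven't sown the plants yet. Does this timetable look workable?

Leave one dish of each transfection unwrapped under growth lights for the whole 12 hours. Under foil, SCY1 enters the chloroplast but tends to remain in the stroma, so your students would name the wrong compartment. SCY2 reaches the envelope in darkness and would give you no warning.

Wrap a sister dish to demonstrate import without thylakoid delivery, and keep both in W5 at 22 °C. Grow the plants with lights on from 8 p.m. to 8 a.m., since incubating during their day gives more healthy protoplasts. Start with their growth intensity, as no optimum is established.

Include a soluble stromal control in each condition, and check that it stays separate from chlorophyll in light. Also co-transfect an inner envelope marker, because chlorophyll overlap alone cannot separate envelope from stroma. Have students correlate each fusion with both chlorophyll and the envelope marker in about 16 cells per dish. For SCY1, expect chlorophyll values near zero under foil and around 0.7 in light. Remind them that overlap does not prove insertion, and that other thylakoid proteins need their own paired dishes.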